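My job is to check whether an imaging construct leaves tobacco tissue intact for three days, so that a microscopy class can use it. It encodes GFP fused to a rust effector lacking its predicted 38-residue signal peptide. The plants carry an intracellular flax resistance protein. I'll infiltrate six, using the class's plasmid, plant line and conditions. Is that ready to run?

That long deletion catches my eye, because cutting away one function can cripple a second. A distant predicted cleavage site can cost an effector its recognition, possibly by removing useful residues. If I were asking whether the natural effector is recognised, I'd need full length and staggered truncations.

But I'm only asking what this plasmid does to these plants. The deletion may well prevent recognition, and tissue that survives for that reason is just as usable. No other construct could change the answer.

I'll run it as planned, inspect the patches on day three, and approve the construct for the class if the tissue is intact.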